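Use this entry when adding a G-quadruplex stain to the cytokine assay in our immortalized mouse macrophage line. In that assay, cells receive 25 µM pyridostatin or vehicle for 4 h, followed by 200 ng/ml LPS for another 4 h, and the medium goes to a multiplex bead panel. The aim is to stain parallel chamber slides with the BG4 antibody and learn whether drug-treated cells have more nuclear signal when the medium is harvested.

Nuclear BG4 signal comes from antibody bound to G-quadruplexes in fixed cells, and 4 h of pyridostatin raises it. In an immortalized mouse macrophage line where order is known to matter, LPS prevents this rise when given first or simultaneously, but leaves it intact when added after 4 h of drug. Our assay already gives the drug that head start, so the slides should simply follow the assay schedule.

1. Seed the slides and assay plate from one suspension at the same density per area. This keeps the stained cells comparable with those supplying the medium.
2. Give 25 µM pyridostatin or matched vehicle for the full 4 h. The vehicle pretreatment controls for solvent and handling.
3. Add 200 ng/ml LPS for 4 h, handling slides and plate alike. Keep the assay's usual unstimulated wells, which confirm that LPS induces cytokines.
4. Collect the medium for the bead panel and measure viability. Suppression and survival over these 8 h cannot be assumed from shorter, simultaneous treatments, and cell loss would itself lower secretion.
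5. Fix the slides at harvest, permeabilize, block, and stain with BG4, its detection antibodies and a nuclear dye. Include a chamber without BG4 to reveal detection background.
6. Image every chamber at the same unsaturated settings and measure intensity within nuclear outlines. This keeps cytoplasmic fluorescence out of the comparison.
7. Repeat in three independent experiments and summarize each separately, because nuclei on one slide are not independent replicates. If no increase appears, check the stock, dose and staining as for any failed stain.
8. Present staining and secretion as two measurements under the same treatment, since their coinciding does not show that one causes the other. For the staining result, report pyridostatin followed by LPS directly against vehicle followed by LPS.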